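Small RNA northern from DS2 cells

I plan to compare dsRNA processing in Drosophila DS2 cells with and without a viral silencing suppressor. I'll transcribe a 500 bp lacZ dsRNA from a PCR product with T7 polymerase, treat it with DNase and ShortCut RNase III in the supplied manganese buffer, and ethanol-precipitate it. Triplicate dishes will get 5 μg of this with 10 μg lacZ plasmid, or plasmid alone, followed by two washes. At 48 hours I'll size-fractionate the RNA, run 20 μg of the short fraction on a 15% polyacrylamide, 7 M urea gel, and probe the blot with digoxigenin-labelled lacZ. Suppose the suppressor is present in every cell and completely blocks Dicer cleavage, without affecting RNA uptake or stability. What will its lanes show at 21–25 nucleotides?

A Dicer block removes small RNAs only if the cell has to make them from a longer precursor. Here, that cleavage has already happened in the tube. ShortCut RNase III in manganese buffer converts long dsRNA into duplexes of roughly 18–25 base pairs, and ethanol precipitation recovers them. You would therefore be transfecting ready-made lacZ siRNAs.

These fragments will be retained in the short RNA fraction, denature in the urea gel and hybridise to the lacZ probe just as Dicer products would. Since the suppressor changes neither uptake nor stability, cells with and without it should contain similar amounts. Any material still stuck to the cells after washing would add to the same signal. Equal bands could then be wrongly taken to mean that the suppressor does not inhibit Dicer.

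To test processing, omit the RNase III digestion, purify the intact 500 bp duplex and run some of the input on the blot to confirm that it lacks small fragments. A complete block should then abolish the roughly 21-nucleotide product. The digested preparation would make a useful control that bypasses Dicer cleavage.

With the protocol as written, the suppressor lanes that received dsRNA will still show a band or short smear across 21–25 nucleotides, about as strong as without the suppressor. The plasmid-only lanes should be essentially blank at that size.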